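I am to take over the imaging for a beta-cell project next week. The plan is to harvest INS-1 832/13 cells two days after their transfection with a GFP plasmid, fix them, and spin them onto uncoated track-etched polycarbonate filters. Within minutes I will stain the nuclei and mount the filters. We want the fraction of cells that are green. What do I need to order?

INS-1 cells, polycarbonate and a quick spin make me think of a real problem in nanopore electroporation. When these cells are centrifuged onto such a membrane and pulsed minutes later, very little plasmid comes through the pores into them, even with PVP or fibronectin on the plastic. An alumina coating improves that dramatically.

But when does the plasmid enter in my job? It goes in two days before the cells meet the filter, and they will be fixed by the time I spin them. The filter only holds them for the microscope. Whatever lies behind alumina's advantage, no coating can alter a delivery that is already over.

So I need only the ordinary things. I'll load few enough cells to keep them separate, stain the nuclei, and set the green threshold with untransfected cells prepared the same way. Then I'll pick fields in the nuclear channel and divide the number of green cells by the number of nuclei. I'm ordering the plain uncoated filters.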